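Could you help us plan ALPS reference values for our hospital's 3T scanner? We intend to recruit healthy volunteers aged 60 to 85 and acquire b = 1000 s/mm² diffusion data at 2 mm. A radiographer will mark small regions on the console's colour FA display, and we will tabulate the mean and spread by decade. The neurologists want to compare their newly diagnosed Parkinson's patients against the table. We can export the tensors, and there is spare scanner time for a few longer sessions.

Build the table with two placements from the start, because a reference value depends on how its regions were chosen. For healthy people of this age, expect the console approach to read about 0.1 higher than placement avoiding voxels with strongly unequal radial diffusivities. Mean FA will look much the same either way. A patient measured one way and judged against a table made the other way could seem abnormal for that reason alone.

Export the tensors from your b = 1000 s/mm², 2 mm data. Calculate λ2/λ3, the second eigenvalue divided by the third, and produce an extra colour FA map with everything above 1.8 blacked out.

Give the radiographer coded scans with no clinical details. On the slice through the body of the lateral ventricle, she should mark 2 × 2 voxel regions in the blue projection fibres and green association fibres of each hemisphere. She does this once on the usual map and once on the masked map, where she must avoid black. Taking x as left–right, calculate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc) for each set.

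Next, count how many masked voxels her usual regions contain, by age band and later in patients. If the count is close to zero, the usual table will do. If not, publish both columns. The masked column will probably be somewhat narrower, though that does not show it to be more accurate.

Use your spare sessions to scan a few volunteers at higher b and fit a multi-fibre model. This tests the possibility that left–right crossing fibres lie behind the difference. If they are concentrated in the masked voxels, adopt the masked column as your main reference. Otherwise, label it a sensitivity analysis. Print the placement rule above each column, and compare every patient with the column measured the same way.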